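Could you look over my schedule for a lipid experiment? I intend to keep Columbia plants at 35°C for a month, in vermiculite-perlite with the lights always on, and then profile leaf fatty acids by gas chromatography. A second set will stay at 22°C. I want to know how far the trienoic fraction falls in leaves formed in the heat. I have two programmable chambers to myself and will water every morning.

Program the hot chamber for at least 80% relative humidity. The evidence is only anecdotal, but potted Columbia needs air about that moist to grow for weeks above 32°C or so. With morning watering alone you could have few heat-formed leaves to extract, and you couldn't tell whether temperature was to blame.

Your target is also borderline. The rough, unconfirmed ceilings in humid air are 34°C for long-term culture and 36°C for leaf growth alone, so plan on leaves and don't count on seed.

One serviceable start is seven days at 17°C before transfer. Note which leaves are present then, so that you can sample later ones. Keep a temperature and humidity logger beside the rosettes, and run the 22°C chamber at about 57% humidity to match the vapor pressure deficit, roughly 1.1 kPa.

If humidifying turns out to need new hardware, first compare leaf production for a month at 35°C under ordinary conditions, with sub-irrigation, and in humid air. If your chambers can already do it, set 80% now, and lower the temperature if new leaves still fail to appear.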